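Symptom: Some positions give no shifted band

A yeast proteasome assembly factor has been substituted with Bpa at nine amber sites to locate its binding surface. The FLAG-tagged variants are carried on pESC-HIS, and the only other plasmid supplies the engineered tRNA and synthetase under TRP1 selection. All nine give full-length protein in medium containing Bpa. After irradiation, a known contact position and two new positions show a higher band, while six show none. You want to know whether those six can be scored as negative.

Most people would first repeat the blot with the standard controls and then accept the negatives, and that is the right course here.

The backbone becomes a suspect when it carries a LEU2 fragment with the adjoining leucine tRNA gene. In pESC-LEU, that gene starts 463 nucleotides before LEU2 and is reported, on qualitative evidence, to greatly weaken Bpa incorporation. Users of that vector should delete its HpaI–SfoI segment before making mutants. Your plasmids use HIS3 and TRP1 and lack that fragment, so keep them as they are.

1. Grow each variant with and without 0.5 mM Bpa, alongside the parent that has no amber codon.
2. Compare the full-length FLAG bands. The variants should depend strongly on Bpa. Substantial signal without it indicates background readthrough, which makes protein that may function but cannot cross-link.
3. Divide each culture. Keep half dark, and expose half to 365 nm light on ice, giving about 54 kJ per square meter over 15 minutes.
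4. Run the known contact beside the six doubtful positions, with comparable loading. Its higher band should appear only when both Bpa and light were supplied. If this control fails, check the lamp output and the Bpa stock, and leave that run unscored.
5. Apply the same requirement to the two new positives. A band that also appears in the dark or without Bpa is not evidence of a Bpa cross-link.
6. Score a position as negative when it makes Bpa-dependent full-length protein but gives no shift in a run where the control works.

Record these positions as showing no detectable cross-link. Bpa reaches only about 3 angstroms, so a residue can lie near an interface and still fail to capture the partner. A mixture of positive and negative positions is normal. For a finer map, test residues next to the positives using the same vector.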